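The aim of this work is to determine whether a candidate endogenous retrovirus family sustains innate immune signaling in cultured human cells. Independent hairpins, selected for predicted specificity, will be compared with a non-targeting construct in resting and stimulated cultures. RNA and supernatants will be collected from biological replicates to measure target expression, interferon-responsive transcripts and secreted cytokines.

Attribution will depend on the measured breadth of the knockdown. Families without a hairpin match may also decline, possibly because their promoters respond to the interferon and NF-κB signaling under study. Sequence predictions would miss this. Neither its frequency nor its mechanism is established.

The first validation plate will therefore carry about five additional families, chosen for expression or inducibility and deliberately including distant relatives. Their copies will be aligned and clustered, with primers placed in each cluster's most conserved region and checked against amplification of the target. Every hairpin will be assayed individually in both conditions, with controls lacking reverse transcriptase.

Residual expression will be calculated as 2^(−ΔΔCt), normalized to reference genes and the matched non-targeting sample. The smallest meaningful decrease will be fixed beforehand, and a family will be declared spared only if its confidence interval excludes that decrease.

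Should additional families decline, we will ascribe the phenotype to lower expression of several families after targeting one. Should they remain stable, our specificity claim will extend only to the tested panel.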